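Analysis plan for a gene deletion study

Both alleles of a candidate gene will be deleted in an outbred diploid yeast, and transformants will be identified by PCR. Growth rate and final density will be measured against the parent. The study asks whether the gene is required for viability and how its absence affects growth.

Strain eligibility will be fixed before phenotyping. All recovered nulls can carry chromosome-scale loss of heterozygosity (LOH) despite correct PCR products, as occurs at KSR1 in SC5314-derived Candida albicans. Agreement among clones will therefore not qualify them.

Several parental heterozygous sites, adjacent to the gene and spanning both arms, will be genotyped in the parent, every null and unscreened controls edited by the same procedure. Candidates will then be sequenced with their immediate parent. LOH will be called where alternate reads / total reads shifts from approximately 0.5 to 0 or 1 across successive sites, with the flanks inspected for short tracts. Copy number in 500-base windows, 2 × mean window depth / median nuclear depth, will distinguish copy-neutral events from chromosome loss.

Should no null qualify, LOH in controls will prompt another method or further screening. LOH limited to nulls will prompt an attempt at conditional shut-off in a verified heterozygous background.

Nulls with large LOH will be reported as viable in that background, with confounded growth measurements. The primary analysis will include only nulls retaining parental heterozygosity without other suspect changes.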